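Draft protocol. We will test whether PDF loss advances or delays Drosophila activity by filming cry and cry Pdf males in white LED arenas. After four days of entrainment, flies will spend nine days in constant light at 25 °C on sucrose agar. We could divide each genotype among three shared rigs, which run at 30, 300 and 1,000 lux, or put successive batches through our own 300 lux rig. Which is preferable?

Comments. Your own rig offers uniformity, but fixes an environmental input at one value. If two strains respond unequally to that input, choosing the value also chooses the difference between them.

Here the input is light, which cry mutants still see. In activity tubes, their phase barely changes with brightness, while cry Pdf flies go from several hours behind them in dim light to several hours ahead in bright light, for unknown reasons. Your rig could thus yield an "advance" that a dimmer one would contradict. Arenas and their LEDs may give different values, so the dependence needs testing in your apparatus. Take the shared rigs, and make intensity a factor:

1. Put about 30 flies of each genotype in each rig, matching temperature and entrainment.
2. Measure light inside the arenas, including irradiance if possible, because lux transfers poorly between lamps.
3. Fit each fly's peak on day two, before double-mutant rhythms fade.
4. Subtract the control circular mean from the mutant one at each intensity, and bootstrap flies to test whether this difference changes.
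5. Repeat the series, and name a general direction only if its sign holds throughout.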